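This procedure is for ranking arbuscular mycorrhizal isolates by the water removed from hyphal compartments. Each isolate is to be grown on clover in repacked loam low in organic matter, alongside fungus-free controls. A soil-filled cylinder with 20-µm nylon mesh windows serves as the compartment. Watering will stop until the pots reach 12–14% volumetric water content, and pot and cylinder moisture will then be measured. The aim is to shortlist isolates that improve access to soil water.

Do not score isolates solely against the controls. Mesh impedes flow in drying loam, even when well packed on both sides. Control cylinders can remain four to five percentage points wetter than their pots, and an isolate that narrows this gap may merely restore the flow of undivided soil.

1. Pack replicate fungus-free cores of the same loam, with and without mesh at mid-height. Fit tensiometers 1.25 cm above and below that level. This isolates the effect of the mesh.
2. Dry all cores at similar evaporation rates across the experimental moisture range, because unequal flow would confound the comparison. A larger potential difference with mesh reveals a barrier. Mark values as extrapolated once tensiometers fail, at around −80 to −150 kPa.
3. At each treatment's pot moisture, convert the lower tensiometer readings to cylinder water contents using the retention curve. This gives each isolate two baselines, with and without mesh.
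4. Check that control cylinders match the prediction with mesh, which shows that the calibration works. Then compare every isolate with both baselines. Matching the mesh-free value does not prove restored flow or exclude additional benefit, because bigger hosts use more water and the predictions come from another apparatus.
5. Remove the mesh from intact colonized and control cores, resaturate them, and measure retention and conductivity by evaporation. Mesh may conceal benefits from altered soil structure, so the soil needs its own test. Allow 12–15 days, during which hyphal decay could mask an effect.
6. Compare those cores at equal water content and at equal potential. Colonized loam can conduct up to about three times better at equal low water content yet no better at equal potential, and that gain probably reflects greater earlier drying.

If mesh makes no difference, rank without correction within the measured range. If it does, list each isolate against both baselines or label the ranking as specific to these cylinders.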